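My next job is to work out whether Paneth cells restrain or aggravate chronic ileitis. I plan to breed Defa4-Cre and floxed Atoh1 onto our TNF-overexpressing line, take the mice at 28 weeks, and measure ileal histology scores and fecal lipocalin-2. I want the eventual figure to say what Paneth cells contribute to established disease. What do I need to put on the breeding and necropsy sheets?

Above all, I need to know which cells are missing at 28 weeks. It is tempting to label the mutants Paneth-deficient on the strength of the driver, but in this cross the loss widens with age to every secretory lineage of the small intestine, while the colon goes on specifying its own. Beyond roughly five months I should expect that wider loss. A change in disease score could then involve missing mucus, hormones or tuft cells as well.

For breeding, I need Cre-negative littermates with the same TNF genotype. The ileitis itself depletes Paneth cells, so healthy controls would confuse the disease with the deletion.

At necropsy I will take small intestine and colon from both groups, then run Alcian blue/PAS and lysozyme staining on them together. I will cut spare sections for chromogranin A and DCLK1 to count enteroendocrine and tuft cells.

I will read those slides before interpreting the scores. If goblet cells are depleted only in the mutant small intestine, the phenotype has broadened. If the controls have lost just as many, I should look to inflammation, age or the staining. If Paneth cells are absent and goblet numbers are normal, I still need normal enteroendocrine and tuft counts before calling the ablation selective.

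I will also schedule a ten-week group with identical stains to learn the timing in our colony, without presuming that it will be selective. To corroborate any Paneth-specific result, I will use Defa4-Cre-activated diphtheria toxin A mice and examine them the same way, because the driver is shared.

The spread might reflect occasional recombination in stem cells, or inflammation might contribute, but my procedure is the same either way. Any age group with its other lineages intact gets labeled Paneth cell ablation. Any group with those lineages depleted goes into the figure as small intestinal secretory cell loss.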